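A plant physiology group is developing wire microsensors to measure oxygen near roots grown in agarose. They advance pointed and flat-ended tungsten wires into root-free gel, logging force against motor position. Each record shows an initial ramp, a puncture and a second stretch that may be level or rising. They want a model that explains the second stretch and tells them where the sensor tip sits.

Let motor travel be x and actual penetration be p. The gel ahead is displaced by x − p, so approximately

F = k(x − p) + fp,

where k is effective stiffness and f is friction per embedded length.

Before puncture, p = 0, giving slope Ki = k. Afterward, writing q = dp/dx gives Ke = k(1 − q) + fq. Therefore,

φ = Ke/Ki = 1 − q + fq/k.

A straight crack from a sharp, thin tip keeps pace with the motor, so q approaches one and force stays nearly level if friction is small. Conical cracks from blunt tips let compression accumulate, lowering q and potentially steepening the slope tens of times. Yet increasing f also raises φ, so force alone cannot reveal either cause or depth.

Fit both slopes for each insertion. Measure p and identify the crack by filming with DiI at 2 mg/mL in ethanol. Then record withdrawal force to assess friction, and average only within a mode.

The rough straight-crack limit, φ < 0.3, comes from short polyimide insertions. Tungsten evidence is preliminary and labs' findings differ, so test it against your images.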